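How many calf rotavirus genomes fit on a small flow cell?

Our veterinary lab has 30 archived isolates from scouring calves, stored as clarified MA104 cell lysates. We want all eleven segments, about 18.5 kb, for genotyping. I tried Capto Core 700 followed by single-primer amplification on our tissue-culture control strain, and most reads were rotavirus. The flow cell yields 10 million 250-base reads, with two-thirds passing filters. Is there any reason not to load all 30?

Add host rRNA depletion before making cDNA, and budget from your calf isolates instead of the control. A culture-adapted strain can look clean, possibly through higher titer, while field material remains mostly host. Anything above roughly 700 kDa escapes the resin, probably including large cellular RNAs, and those get amplified too.

For avian reovirus, expect only a few percent viral reads without depletion and usually over 50% with it. Treat that as a provisional guide for rotavirus, and check by mapping a few pilot libraries to both host and virus.

Keep the resin, using two rounds, and extract the unbound fraction. Anneal DNA probes matching monkey 18S, 28S and mitochondrial RNAs, since MA104 is a monkey line. Follow with RNase H, DNase I and bead cleanup, then reverse transcribe and amplify.

Reads needed per isolate equal 200 × 18,500 / (250 × 2/3 × viral fraction). Thirty undepleted samples at 2% would need about 33 million. Depleted samples, conservatively budgeted at 10%, need under 7 million and would fit. Afterward, confirm coverage on each segment separately.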